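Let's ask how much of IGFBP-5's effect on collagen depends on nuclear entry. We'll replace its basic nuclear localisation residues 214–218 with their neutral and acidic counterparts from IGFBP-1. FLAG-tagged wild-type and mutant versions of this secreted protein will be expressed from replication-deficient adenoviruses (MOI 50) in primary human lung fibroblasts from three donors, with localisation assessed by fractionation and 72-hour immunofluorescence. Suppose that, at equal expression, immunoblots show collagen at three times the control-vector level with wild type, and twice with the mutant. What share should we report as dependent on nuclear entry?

Wild type adds two units of collagen above control and the mutant adds one, so the mutation removes half of the induction. To assign that half to nuclear entry, we would need the substitution to block entry while leaving the protein's other relevant activities intact.

That is unlikely here. Residues 214–218 lie within the basic stretch, roughly 201–218, that also binds heparin-like glycosaminoglycans and extracellular matrix. Those interactions depend on the positive charges we are removing, so we should expect weaker matrix and cell-surface binding as well. Because IGFBP-5 is secreted, this could change how much stays near the fibroblasts, how it presents IGFs and how it supports collagen deposition. Such changes affect only the mutant and could account for the entire drop. Equal expression does not exclude them, and neither does an absence of nuclear signal by fractionation or immunofluorescence.

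We should compare the two proteins in medium and deposited matrix, and test their heparin binding. To separate the mechanisms, we could add an unrelated nuclear localisation signal to the mutant and ask whether collagen recovers, after verifying that nuclear entry returns while matrix binding stays weak.

For now, we cannot report any share as dependent on nuclear entry. We can report that substituting residues 214–218 reduces collagen induction by about 50%, with the contributions of nuclear entry and matrix binding unresolved.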